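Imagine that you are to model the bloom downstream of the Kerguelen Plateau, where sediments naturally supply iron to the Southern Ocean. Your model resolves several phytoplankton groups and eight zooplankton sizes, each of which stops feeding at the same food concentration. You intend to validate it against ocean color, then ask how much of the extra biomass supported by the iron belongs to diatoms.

**1. Would matching ocean color justify trusting the diatom share?**

No, because different communities can yield similar chlorophyll. A size-structured California Current model with one threshold for all grazers can give reasonable chlorophyll while diatoms are its least abundant group by biomass. That has not been established for Kerguelen, but it is good reason to compare group biomass with ship samples.

**2. What should you try if diatoms are underrepresented?**

Let the threshold grow with grazer volume V, in µm³, as T = 0.012·V^0.27 mmol C/m³. Off California this makes modeled diatoms dominate the coast, while simply lifting the common value fails. With F as preference-weighted total prey, take X = max(F − T, 0). Use X/(X + k)·(1 − exp(−ΛX)) for the saturation and refuge factors, where k is half-saturation and Λ = 1 m³/mmol C. Rerun with nothing else altered.

**3. When should you keep the change?**

Judge both runs against observed diatoms, chlorophyll, zooplankton sizes and the ratio of zooplankton to phytoplankton carbon. Large grazers are likely to be scarce. If diatoms recover and your iron question can tolerate the remaining mismatches, keep it.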